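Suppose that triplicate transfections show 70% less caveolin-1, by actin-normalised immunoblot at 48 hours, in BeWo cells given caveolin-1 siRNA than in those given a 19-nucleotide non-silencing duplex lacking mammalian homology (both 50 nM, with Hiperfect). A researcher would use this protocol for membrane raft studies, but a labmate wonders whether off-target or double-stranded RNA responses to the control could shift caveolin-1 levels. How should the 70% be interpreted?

The 70% compares two cultures that share Hiperfect, duplex concentration and timing, so effects of delivery should cancel. What might not cancel is a sequence-dependent effect of the control on caveolin-1 or actin.

A general double-stranded RNA response is unlikely to matter. A 19-nucleotide duplex is shorter than the roughly 30 base pairs needed for efficient PKR activation, and any response to short duplexes as a class would occur in both arms. Particular immunostimulatory motifs or seed matches remain possible despite the lack of homology, but such effects are usually modest, and nothing suggests that they involve caveolin-1 or actin here.

The size required also argues against them. If the control raised normalised caveolin-1 by 20%, knockdown relative to an unperturbed baseline would be 64%. If it lowered it by 20%, knockdown would be 76%. The control would have to raise caveolin-1 about 1.7-fold to bring the true knockdown to 50%, and more than threefold to explain it entirely.

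The result should therefore be read as a real reduction of about 70% in total caveolin-1 at 48 hours, relative to the appropriate control. The protocol is reasonable for the raft studies. A reagent-only lane could reassure the labmate, but the interpretation does not depend on it.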